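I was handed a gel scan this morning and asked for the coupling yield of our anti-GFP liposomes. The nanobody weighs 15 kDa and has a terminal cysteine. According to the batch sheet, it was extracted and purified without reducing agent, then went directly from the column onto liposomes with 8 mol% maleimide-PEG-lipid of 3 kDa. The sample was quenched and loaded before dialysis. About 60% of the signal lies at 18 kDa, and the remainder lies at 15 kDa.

Could this yield conceal extra anchors? That happens when TCEP treatment opens a nanobody's internal disulfide and a dense maleimide surface captures the additional thiols. This protein was never reduced before coupling, so only its terminal cysteine should have been available. The 3 kDa shift also fits one lipid. I can therefore use the ordinary calculation, dividing conjugate signal by conjugate plus free signal: 60 / (60 + 40). I will report roughly 60% coupling and send the batch on for dialysis and its routine binding check.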